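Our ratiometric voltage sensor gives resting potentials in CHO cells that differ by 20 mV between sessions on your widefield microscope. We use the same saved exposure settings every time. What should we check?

My best bet is that the relative intensity of your two excitation channels is changing. Saved exposures don't fix the light delivered, which varies with warm-up, power settings and light guide alignment. Warm up for 20 to 30 minutes, then measure both powers at the objective or image a stable fluorescent slide in both channels. If that reference ratio shifts with your cell ratios, use it to normalize each session.

Next, check background subtraction, since a small error in the dimmer channel moves the ratio considerably. Use phenol red-free saline and measure background in every dish. In your existing data, a similar percentage shift in bright and dim cells suggests illumination, while a larger shift in dim cells suggests background. Keep focusing light brief, too, because bleaching and photoswitching can alter the ratio.

If the optics are stable, the cells may really differ. CHO cells have small resting conductances, so match confluence, time since plating and transfection, and temperature. Use HEPES buffer, as bicarbonate medium turns alkaline in air and many sensors respond to pH.

To separate measurement drift from biology, finish each session by bringing cells near 0 mV with gramicidin in high potassium. If that ratio shifts along with the resting ratio, normalize to it. If only the resting ratio moves, patch a few cells to confirm a real difference.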